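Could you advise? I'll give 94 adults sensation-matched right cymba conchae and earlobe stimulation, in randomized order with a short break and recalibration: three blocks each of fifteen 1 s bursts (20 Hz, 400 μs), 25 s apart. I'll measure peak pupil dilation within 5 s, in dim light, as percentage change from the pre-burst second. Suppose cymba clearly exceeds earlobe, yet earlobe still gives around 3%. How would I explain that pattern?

I first ask what an earlobe control assumes. It was chosen because the lobe has essentially no vagal supply, but it is inert only for outcomes that ignore ordinary sensation. The pupil doesn't: a noticeable burst travels through the great auricular nerve and provokes an orienting dilation. A few percent is plausible from that.

Peak scoring also works best on large responses against a steady baseline, such as the light reflex. A pupil in dim light drifts, so its maximum over five seconds usually exceeds baseline even without stimulation. That could supply much of the 3% with single-trial peaks, but should affect both sites similarly.

Could cymba effects carry over? That would require persistent, burst-locked responses despite the break and fresh baselines, which seems unlikely. Participants receiving earlobe first provide a check.

I would explain the earlobe's 3% as nonspecific sensory arousal plus some peak-picking bias, as expected from an active sham. With sensation matched and order randomized, the cymba excess is the site-specific effect, consistent with vagal afferents engaging the locus coeruleus, though not proof of that pathway. I would report the cymba-minus-earlobe difference and score stimulus-free windows late in each interval to estimate the drift contribution.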